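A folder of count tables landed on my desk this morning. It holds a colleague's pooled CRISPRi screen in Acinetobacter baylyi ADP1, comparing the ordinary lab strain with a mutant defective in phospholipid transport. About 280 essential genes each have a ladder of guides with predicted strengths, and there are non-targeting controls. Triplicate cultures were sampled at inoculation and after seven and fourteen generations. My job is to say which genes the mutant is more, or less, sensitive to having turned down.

My instinct is to measure the area between each pair of fitness curves. Would that work for a gene that is already badly hurt on the ladder's first rung? All the higher rungs would be at the floor in both strains. Even a gap of two log2 units, if confined to a twentieth of the ladder, would average only 0.1. I'd probably call it unchanged. So I need the fitted difference at the bottom of the ladder as a test in its own right.

Here is my order of work.

1. I'll normalise log2 fold changes to the non-targeting guides, compare like generations, and map strength onto s = 0 to 1.

2. Each gene gets one fit per strain, f(s) = B/(1 + exp(−H(s − M))). B sets the plateau, H the steepness and M the midpoint. The bottom rung can still repress, so M may be negative and f(0) must float. I won't throw out a gene for being depleted all the way along.

3. Every gene gets two scores, the mean mutant-minus-reference gap and that gap at s = 0. Without guides near zero, I'll read it at the first rung both strains cover. A negative gap means a more sensitive mutant.

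4. I'll derive 95% intervals from posterior draws, with culture-to-culture variation in the model. One interval excluding zero is enough for a candidate. Both families of tests go into one false discovery correction.

5. I'll hand back the union, labelled by direction and by which score found each gene. I must resist tidying it with a minimum area.

What could fool me? A strain-wide shift could, so I'll plot both measures across strains and read hits against the trend, without assuming that trend is an artefact. One mispredicted guide could tilt an intercept, so I want several weak guides agreeing above the detection limit. Complete saturation in both strains sends me to generation seven, or leaves the gene unresolved.

There is too little evidence to predict how many genes I'll gain. For those that matter, I'll request individual weak, strong and non-targeting constructs, and check that weak knockdown splits the strains while strong knockdown hurts both.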